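Can a fibril seem stretchier without reaching any greater length? It can. X-ray scattering follows a repeating spacing in collagen, and we usually quote its percentage increase from the start. Treat tendon with methylglyoxal, and the starting spacing shrinks. Treated and untreated fibrils may then reach an identical spacing, while the treated ones appear far more extensible.

The general point is that a relative measurement depends on two things, and we tend to blame every change on the one that interests us. Carry that thought into an analytical laboratory.

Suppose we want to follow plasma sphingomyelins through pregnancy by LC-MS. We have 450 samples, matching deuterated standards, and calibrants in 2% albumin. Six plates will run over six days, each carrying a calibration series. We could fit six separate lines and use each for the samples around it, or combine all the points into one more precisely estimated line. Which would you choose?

Combining assumes that an area ratio means the same thing on every day, just as comparing percentages assumed a common starting point. In tendon, treatment upsets the assumption. Here time can. If the slope climbs through the week, an averaged line makes early samples read low and late ones high. Run in trimester order, they would show a false trend. Randomised, they would carry extra scatter that could bury a true one.

With collagen we can return to absolute spacing, but raw peak areas fluctuate too, so we keep our ratio and renew its calibration. Even a co-eluting deuterated twin does not ensure a constant slope, particularly for sphingolipids, and we don't know why. Choose the six lines. Randomise the samples, weight each fit by 1/concentration, and convert every injection with the nearest acceptable curve. Scatter six pooled quality controls through each plate, and consider combining curves only if both slopes and controls stay flat over time.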